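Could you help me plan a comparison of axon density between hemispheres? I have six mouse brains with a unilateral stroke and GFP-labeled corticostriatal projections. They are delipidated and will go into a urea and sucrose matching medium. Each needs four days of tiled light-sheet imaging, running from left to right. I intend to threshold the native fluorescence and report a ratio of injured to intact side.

Protect the signal before acquiring it. GFP bleaches and also fades while standing, so the hemisphere scanned last could lose faint axons to your threshold and appear denervated.

Put 1% (w/w) EDTP (Quadrol, not EDTA) in the matching medium, mounting agarose and imaging bath, using 1 g per 99 g, and recheck the refractive index. It brightens GFP and slows its loss. Protection is partial and multiday evidence is mostly qualitative, so pilot it on spare slices and keep exposure low. Reimage each brain's first tile at the end before trusting any ratio.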